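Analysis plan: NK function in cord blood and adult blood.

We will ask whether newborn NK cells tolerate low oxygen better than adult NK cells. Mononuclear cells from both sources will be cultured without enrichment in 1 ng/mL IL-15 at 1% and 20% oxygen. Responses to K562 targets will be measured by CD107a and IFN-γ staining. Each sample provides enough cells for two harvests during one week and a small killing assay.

The primary flow endpoint will be day 3. By day 7, adult cultures tend to show equal degranulation and higher IFN-γ in hypoxia, the latter apparently because normoxic cells lose output as they divide. A late comparison could therefore make the faster-proliferating group appear more tolerant.

Challenges will last five hours at the culture's oxygen level. From percentages of positive NK cells, we will calculate for each donor:

R = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

We will compare log R between groups and display both arms separately.

All samples will receive a division-tracking dye before seeding, and IFN-γ will also be compared within matching generations. If the group difference shrinks, we will regard proliferation as a likely contributor.

Day 7 will serve for proliferation and target death at equal NK-to-target ratios, because killing can stay impaired while CD107a looks normal.

Support for this schedule is limited, and it may not transfer to cord blood. We will first pilot both days with a few samples from each source in our own incubators.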